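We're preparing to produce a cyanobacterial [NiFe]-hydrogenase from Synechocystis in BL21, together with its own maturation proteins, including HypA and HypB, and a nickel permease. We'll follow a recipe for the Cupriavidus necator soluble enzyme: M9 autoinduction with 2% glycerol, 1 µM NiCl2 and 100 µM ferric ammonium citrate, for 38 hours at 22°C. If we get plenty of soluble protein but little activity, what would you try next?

I'd look first at the quantities you're inheriting from a different product. A recipe's "enough" reflects the uptake, assembly and growth conditions under which it was worked out. Change the system and cells may go on making polypeptide without fitting it with enough cofactor.

Nickel is my suspect, because its best dose can differ even between two Cupriavidus enzymes. The soluble hydrogenase in M9 autoinduction can manage on 1 µM, and gains nothing or loses activity at 25–100 µM. The regulatory hydrogenase, induced with IPTG in mineral medium, can keep improving up to 100 µM despite having a permease. No one knows why, and the picture across labs is uneven. I can't tell which yours will resemble, but if it needs more, you could abandon a workable construct in the belief that its maturation proteins fail in E. coli. Going straight to 100 µM could mislead you just as badly.

Before recloning anything, set up 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with three cultures at each. Keep induction, harvest and lysis constant, and measure both growth and specific activity. If the dose is limiting, activity should climb above its value at 1 µM. If it stays poor throughout, turn to harvest time, induction and lysis. Otherwise, adopt the lowest concentration at which activity tops out.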